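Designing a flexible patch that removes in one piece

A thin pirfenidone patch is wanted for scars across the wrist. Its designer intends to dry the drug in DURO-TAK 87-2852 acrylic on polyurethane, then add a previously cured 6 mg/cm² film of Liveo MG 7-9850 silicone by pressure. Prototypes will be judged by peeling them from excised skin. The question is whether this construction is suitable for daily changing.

This construction leaves its silicone behind, because pressure bonds the finished film too weakly to the pirfenidone acrylic. The silicone must be cured on the acrylic itself. It must also be thicker, since coats at or below 10 mg/cm² detach even with the following procedure.

Cast the acrylic on paper-supported backing and give it one hour at 80 °C in a solvent-safe oven, targeting under 1% remaining solvent. Mix equal parts of the two silicone components and degas. Within 30 minutes, knife-coat the cooled acrylic at 15–20 mg/cm², measured as the weight gained per unit area of punched discs. Cure at 80 °C for 20 minutes, roll on a low-density polyethylene liner, and cut. The pirfenidone retains its activity throughout.

The designer might ask, "Can I count on this for my patch?"

Yes, these are the very materials in which it prevents detachment, although whether wetting or shared heating creates the bond is uncertain. Peeling a strip from a glove will show whether the coating and cure were carried out properly. Adopt the thicker coat, cured in place, and cut the wrist prototypes as soon as that strip lifts cleanly.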